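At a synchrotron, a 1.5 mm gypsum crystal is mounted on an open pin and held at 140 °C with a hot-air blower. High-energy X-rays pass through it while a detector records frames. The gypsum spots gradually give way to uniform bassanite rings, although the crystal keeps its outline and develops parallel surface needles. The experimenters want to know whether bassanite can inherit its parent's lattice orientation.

Transmitted diffraction weights regions roughly by volume. For a cube of edge L with an oriented skin of thickness t, the oriented fraction is f = 1 − (1 − 2t/L)³, or about 6t/L for thin skins.

The core apparently traps water despite the airflow, dissolving and reprecipitating randomly. Rings therefore dominate even when the skin inherits its orientation.

Although t is unknown, reducing L raises f. Grind gypsum to micrometre size before heating, hold it at 130 °C for an hour, and record brief electron diffraction patterns. Single-crystal bassanite spots from originally single grains support inheritance.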